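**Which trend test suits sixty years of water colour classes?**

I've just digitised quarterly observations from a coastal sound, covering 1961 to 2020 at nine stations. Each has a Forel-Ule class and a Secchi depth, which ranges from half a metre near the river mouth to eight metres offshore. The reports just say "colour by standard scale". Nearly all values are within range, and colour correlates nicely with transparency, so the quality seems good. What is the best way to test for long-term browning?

**Accepted answer**

A seasonal Kendall test is fine, but choosing the years matters more. "Standard scale" might mean the Forel set alone, which stops at 11, or Forel plus Ule, which continues through the browns to 21. An unrecorded switch creates browning in unchanged water. Neither of your checks would catch it, because capped readings are valid numbers and still separate blue offshore water from murkier water.

Before touching outliers, check whether any reports gave the Ule set its own numbering, and then blank values outside 1-21. Draw yearly class histograms for stations sharing equipment. Make a table of each year's highest class and its percentages of blanks, 11s and classes 12-21.

Now rebuild both using only turbid samples, which is where the answer lies. Try Secchi depths up to 2 m, then tune that to where brown classes are common in years known to have the full scale. Calculate:

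Expected Ule readings = n × p

Here n is the year's turbid sample count, and p is the proportion of comparable samples reaching 12 in full-scale years. If n were 20 and p were 0.6, you would expect 12. Finding almost none marks the year as probably capped, and you need no paperwork to act on that. A stack of 11s or unusually many blanks supports the diagnosis. Do consider green blooms, which can lower transparency without reaching class 12.

If brown classes turn up all along, use everything. If not, begin the test where they become regular, which may be well after their first appearance. Remove the capped stretch completely, as deleting only its river-mouth rows leaves it artificially clear. Should that leave too few years, give up the colour trend and test Secchi depth, noting that rounding to whole metres can mask inshore change.

This advice has a narrow evidence base, so verify it by matching early and late samples on station, season and Secchi depth. Suspect the kit if the upper limit rises everywhere simultaneously while transparency holds steady. State how much exclusion alters your trend.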